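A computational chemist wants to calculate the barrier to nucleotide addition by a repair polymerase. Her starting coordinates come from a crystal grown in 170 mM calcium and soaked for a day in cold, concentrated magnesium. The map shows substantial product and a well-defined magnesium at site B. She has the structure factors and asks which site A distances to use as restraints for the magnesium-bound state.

Crystallographic distances average over all the ions occupying a site at freezing. After this treatment, site A may still be about three-quarters calcium, so its distances could build calcium geometry into a magnesium calculation. Product records earlier catalysis, and site B can exchange separately, so neither validates those restraints.

Derive the composition first. A full site with calcium fraction f contains 18f + 10(1 − f) electrons. Modeling it as calcium alone at occupancy p supplies 18p. Equating these gives f ≈ (18p − 10)/8.

Compare that estimate with a refinement of calcium and magnesium as alternatives, started at 0.7 and 0.3 and then at other ratios. Cap their sum at one, keep B-factors near those of the ligands, and treat site B and product independently. Retention is documented only narrowly, so also seek a calcium anomalous peak in these data.

If appreciable calcium remains, do not use the observed distances as magnesium targets. Start the barrier calculation from a magnesium-bound structure grown without calcium, or one whose exchange has been verified directly.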